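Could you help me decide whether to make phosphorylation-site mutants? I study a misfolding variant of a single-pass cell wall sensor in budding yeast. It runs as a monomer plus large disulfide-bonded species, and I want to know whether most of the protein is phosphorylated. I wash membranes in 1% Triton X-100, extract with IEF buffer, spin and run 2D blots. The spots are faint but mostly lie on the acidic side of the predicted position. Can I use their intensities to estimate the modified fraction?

First establish how much of the sensor those spots represent. Triton can turn membrane-bound, disulfide-linked aggregates into larger ones that reducing IEF buffer no longer dissolves. Your blot may therefore show a small, unrepresentative remainder. Start again from fresh cells, because material already enlarged may need SDS or guanidine with reductant.

1. Break about 1 g of wet cells in detergent-free 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. For your question, include phosphatase inhibitors.
2. Remove debris at just 800 × g for 5 minutes, so that aggregates stay suspended.
3. Pellet the membranes for 45 minutes at 16,000 × g and 4°C.
4. Leave out the Triton wash. This is the change that matters most. If you need a rinse, use 1 mL of lysis buffer and spin again.
5. Take the drained membranes straight into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Mix at room temperature for one hour. The CHAPS is fine here, but the DTT must be present.
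6. Clarify for 45 minutes at 16,000 × g and 20°C, saving the pellet. Add ampholytes to the supernatant to 0.5%.
7. Boil that pellet in 4% SDS with DTT. Blot the same percentage of supernatant (S) and pellet (P), and calculate recovery as S/(S + P).

The effect is documented for very few proteins, so carry a Triton-washed aliquot alongside an unwashed one to see whether yours responds.

Once recovery is high and the 2D blot shows proper focusing, divide the acidic spots' signal by the total sensor signal. Confirm that phosphatase reverses the shift, since other modifications also alter charge. Then you will have a sound basis for deciding on mutants.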